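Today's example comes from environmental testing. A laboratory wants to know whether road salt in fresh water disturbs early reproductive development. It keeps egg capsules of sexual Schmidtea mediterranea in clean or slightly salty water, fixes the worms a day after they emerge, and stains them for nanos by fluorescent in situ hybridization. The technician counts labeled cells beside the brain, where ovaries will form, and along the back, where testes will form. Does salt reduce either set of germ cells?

Before comparing treatments, ask what was counted. At this age, expect roughly six in ten anteroventral nanos-positive cells to lack piwi-1, which germ cells express. They are probably somatic, and they inflate the female count about 2.5-fold. Salt could remove half the female germ cells and the nanos count would drop by only a fifth. The dorsolateral, male count has no such excess.

So stain both groups for nanos and piwi-1 in separate colors, with DAPI. You need both because piwi-1 also labels neoblasts. Step through single confocal sections, skip the eyes, and count nuclei surrounded by both signals. Compare those totals per animal and region, listing nanos-only cells apart. Don't swap in klf4l, which would miss nearly half the female germ cells.

These proportions rest on limited evidence, and salt might shift them, so measure the overlap in each treatment. Before rejecting any cell, confirm that neoblasts at its depth stain clearly and that nearly all dorsolateral nanos cells show piwi-1. Otherwise you may simply have a weak stain.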